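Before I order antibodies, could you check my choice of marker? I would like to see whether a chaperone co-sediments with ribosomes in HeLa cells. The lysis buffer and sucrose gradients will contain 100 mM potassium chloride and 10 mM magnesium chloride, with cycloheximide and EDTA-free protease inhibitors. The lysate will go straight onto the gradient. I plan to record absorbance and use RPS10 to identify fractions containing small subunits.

Your ribosomes stay in magnesium at ordinary salt throughout, with no chelator added. RPS10 misleads after EDTA dissociation, where, in HeLa lysate with CHAPS and heparin, it leaves the 40S peak and the subunits must be located by rRNA. In untreated lysate like yours, it runs with ribosomes and is a suitable marker.

Blot RPS10 and the chaperone across the gradient beside input, and align them with the absorbance trace. Expect RPS10 in the 40S, 80S and polysome fractions. Order the antibody and proceed as planned.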